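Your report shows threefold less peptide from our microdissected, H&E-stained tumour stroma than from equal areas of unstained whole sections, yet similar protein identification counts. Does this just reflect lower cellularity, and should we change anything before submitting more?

Possibly, but let's check the prep order before you submit more. In SP3 preps of FFPE tissue, adding DTT and iodoacetamide directly to H&E lysate can cause a loss this large, probably because of eosin. If yours were handled that way, we should wash the proteins on the beads first, then reduce, alkylate and digest, which should largely remove that loss.

Lower cellularity probably contributes too. Stroma has fewer cells per area, and its crosslinked collagen extracts poorly. Counting nuclei in both sets of regions is a quick check, since a roughly threefold difference would explain most of the gap. Similar identification counts can't exclude losses during prep or microdissection, because injecting equal peptide amounts hides them. Even at unequal loads, counts fall much more slowly than input.

For the next submission, I'd do the following:

- Keep the current area if it gave enough for two injections. Otherwise, unless reordering restores the yield, collect two to three times more, aiming for at least 1 µg of peptide.
- Keep thickness and staining consistent, use brief haematoxylin, and record each area.
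- Inspect the collection caps and spin them down before opening, because fragments are easily lost to static.
- Stain and collect all comparison groups the same way, so handling isn't mistaken for biology.

Before committing scarce material, send matched stromal regions from adjacent stained and unstained sections for three cases, so we can compare peptide yields in both orders. If stained yields stay lower with cleanup first, try haematoxylin alone, or dissect unstained tissue using an H&E guide. Otherwise, go ahead and submit.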